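What we give a living system in order to observe it can change how it behaves. Put plenty of a slow calcium indicator into mouse dentate neurons and they become more excitable, possibly because it buffers calcium. Weeks later the animal may have seizures that occasional checks miss.

Or anaesthetise a mouse with urethane to record the spontaneous rhythm of its degenerating retina. Nobody knows why, but the rhythm slows and its spectral peak narrows. A filter built from that handsome recording will be tuned too low.

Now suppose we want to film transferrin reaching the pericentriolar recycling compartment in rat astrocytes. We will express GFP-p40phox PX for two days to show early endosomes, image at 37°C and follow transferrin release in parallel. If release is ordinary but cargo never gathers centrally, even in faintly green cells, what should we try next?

Ask what all those cells have been living with. Each contains a label gripping part of the transport system, and a part held by a label may be unavailable for work. Our indicator, or anaesthetic, is the PX domain, which sequesters the lipid PI3P. We might announce that astrocytes bypass a compartment that our label abolished.

We know that in Balb 3T3 fibroblasts these probes resemble Vps34 inhibitors: Rab11a disperses, yet release continues normally. Lowering the dose helps with the calcium indicator, but faint cells offer no assurance here. Astrocytes need their own test. Load transferrin for 45 minutes into untransfected cells and cells expressing PX, GFP alone or non-binding R57Q PX. Stain Rab11a and γ-tubulin, and collect stacks. If only PX removes the cluster, film without it, and identify early endosomes afterwards with EEA1 antibody.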